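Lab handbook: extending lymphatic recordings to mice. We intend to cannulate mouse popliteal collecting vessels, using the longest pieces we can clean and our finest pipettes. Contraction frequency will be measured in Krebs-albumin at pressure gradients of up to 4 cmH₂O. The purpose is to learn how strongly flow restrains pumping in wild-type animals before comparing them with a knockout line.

The usual approach is to mount a convenient length and read unchanged frequency as insensitivity to flow, but the preparation itself can hide a response. In rat duodenal mesenteric collectors, three- or four-valve segments rarely slow at these gradients, while most two-valve segments do. That is a reason to check in mice, where narrow pipettes may also conceal inhibition.

1. Pilot unsupplemented two-valve segments alongside your longer pieces, since high resistance is the likely obstacle in rats.
2. Use resistance-matched pipettes, and try wider tips where the vessel permits, because fine tips restrict flow.
3. Record two minutes each at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O, which holds mean pressure steady.
4. Challenge nonresponders with acetylcholine to check their endothelium. In the rat vessels, 1–10 µM lowers frequency by about a third.
5. Retest responders after 20–30 minutes in 100 µM L-NAME to assess nitric oxide dependence. Leave out L-arginine, which competes with the blocker.

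Begin the knockout comparison once you have a preparation in which wild-type vessels slow reproducibly.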